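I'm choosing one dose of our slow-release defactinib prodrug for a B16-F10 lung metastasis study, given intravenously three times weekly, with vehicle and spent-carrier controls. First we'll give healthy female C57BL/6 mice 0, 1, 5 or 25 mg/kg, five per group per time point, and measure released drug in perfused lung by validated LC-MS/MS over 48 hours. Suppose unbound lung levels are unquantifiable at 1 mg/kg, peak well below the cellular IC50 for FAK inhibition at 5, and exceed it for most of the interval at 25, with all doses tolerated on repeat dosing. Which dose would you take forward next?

The comparison you have set up is the relevant one, since it puts released, unbound drug in the target organ against a cellular potency. What could still mislead is the carrier. With a slow-release prodrug, drug liberated during homogenisation can be counted as though it had been free in the animal. However, perfusion removes most circulating material, and an assay validated for released drug should already cover stability during processing. Any remaining overestimate would also make the lower doses look even less adequate.

Accumulation might rescue 5 mg/kg, because a depot topped up three times weekly can build beyond its first-dose level. But that dose peaks well below the IC50, so it would need severalfold accumulation just to reach half inhibition. The fall below the IC50 for part of the interval at 25 mg/kg gives little reason to expect that. Your weekend gap will be longer than the 48 hours sampled, which also favours the higher dose.

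Healthy lung is an imperfect stand-in for melanoma deposits. Leaky tumour vessels may admit more carrier, and melanin in B16-F10 cells may bind some drug. Yet the cells begin as tiny colonies within essentially normal lung, supplied by its capillaries, so your measurement describes the setting in which they establish. Better delivery to large nodules would come too late to justify underdosing that stage, and pigment binding would not argue for giving less.

Finally, the top dose could affect metastasis through poor health or through the carrier loading lung macrophages. You have repeat-dose tolerability, and the spent-carrier arm addresses the latter. Defactinib also inhibits PYK2, but that bears on how you describe the mechanism rather than which dose you choose.

I would take 25 mg/kg forward on the planned schedule, with the controls you have. It is the only tested dose giving plausible target coverage, and I am confident in that choice, while whether it reduces metastasis remains for the study to show.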